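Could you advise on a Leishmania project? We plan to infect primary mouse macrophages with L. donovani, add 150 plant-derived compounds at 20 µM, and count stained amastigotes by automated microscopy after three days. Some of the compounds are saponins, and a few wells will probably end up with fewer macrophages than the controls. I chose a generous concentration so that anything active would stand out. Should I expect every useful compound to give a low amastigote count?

I would not rely on that in wells that lose macrophages. In day-8 imaging of P. vivax hypnozoites in primary human hepatocytes, counts often fall with dose and then rise again once host nuclei decline. That pattern is known from one imaging platform, so for Leishmania it is a risk to check.

Before screening, titrate a known antileishmanial up to concentrations that damage your macrophages, and include uninfected wells at the top doses. A rebound beginning with nuclei loss means that damaged wells cannot be called negative. Apparent amastigotes in uninfected wells point to an imaging artefact. A curve with no rebound clears only that drug.

In the screen, count host nuclei everywhere. Borrow about 20% loss relative to vehicle as a provisional flag, and retest flagged compounds in a dilution series, although this may recover few hits. Include those with low amastigote counts, since host damage can mimic activity. Advance the ones that inhibit reproducibly at concentrations that leave macrophage numbers intact, and read the undamaged wells normally.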